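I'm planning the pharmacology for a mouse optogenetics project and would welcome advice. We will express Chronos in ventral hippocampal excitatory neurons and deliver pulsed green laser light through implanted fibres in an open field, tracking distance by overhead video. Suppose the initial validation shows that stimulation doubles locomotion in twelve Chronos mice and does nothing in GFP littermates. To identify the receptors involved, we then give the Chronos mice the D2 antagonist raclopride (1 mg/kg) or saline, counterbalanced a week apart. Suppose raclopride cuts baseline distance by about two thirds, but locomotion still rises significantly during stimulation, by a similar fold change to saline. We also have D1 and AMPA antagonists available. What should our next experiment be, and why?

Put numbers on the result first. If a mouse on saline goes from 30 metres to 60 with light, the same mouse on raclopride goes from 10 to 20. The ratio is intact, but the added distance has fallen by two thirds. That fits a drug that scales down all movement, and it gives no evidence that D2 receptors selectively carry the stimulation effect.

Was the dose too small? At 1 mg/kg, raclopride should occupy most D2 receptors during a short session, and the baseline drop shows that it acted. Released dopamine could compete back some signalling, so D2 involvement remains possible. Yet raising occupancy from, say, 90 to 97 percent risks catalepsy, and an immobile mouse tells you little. What, though, shows that those extra ten metres come from Chronos? The GFP littermates ignored the light while undrugged and already covering thirty metres. A slowed mouse is in a different state, and green flashes are visible to it. If they prompted just a few walking bouts, that could supply much of the ten metres, and the small baseline would make it look like a full doubling.

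This is only a risk. Whether drugged mice respond to light alone, and by how much, cannot be worked out from these numbers. But no group so far has received drug and light without the opsin, and a D1 or AMPA experiment would inherit the same gap.

Your next experiment should give GFP and Chronos mice raclopride at 1 mg/kg and saline, counterbalanced, with identical light delivery. Analyse the absolute change in distance, because ratios exaggerate small movements from a low baseline. Conclude that the optogenetic effect survives D2 blockade only if Chronos mice gain reliably more than GFP mice under the drug. If both rise alike, you have not shown D2 independence. I am confident this should come before other antagonists, though I cannot say which way it will fall.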